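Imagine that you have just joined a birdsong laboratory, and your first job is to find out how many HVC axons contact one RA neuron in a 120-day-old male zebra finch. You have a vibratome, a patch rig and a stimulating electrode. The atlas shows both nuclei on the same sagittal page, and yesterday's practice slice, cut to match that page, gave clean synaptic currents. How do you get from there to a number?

Your most important decision comes before you patch anything. That atlas page locates the cell bodies, but their axons need not stay in it. A fiber running 26° out of a 300 µm slice escapes within about 600 µm. Yesterday's currents show only that some fibers survived.

So halve the brain at the midline and glue each medial face to a 26° ramp, dorsal edge downhill. Cut at 300 µm and take the slice with the most RA and incoming fibers. The support for this angle is informal, so test it against a flat-cut opposite hemisphere. You are looking for bigger maximal currents with unchanged single-fiber currents.

Now block fast inhibition, clamp at −70 mV, and stimulate about 1 mm dorsal to RA. Turn the stimulus down until 25–75% of trials fail, and average the successes to get the single-fiber current. Then turn it up until tripling adds nothing. Divide that maximum by the mean single-fiber current for this age. Expect something around ten, and call it a lower bound that assumes linear summation.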